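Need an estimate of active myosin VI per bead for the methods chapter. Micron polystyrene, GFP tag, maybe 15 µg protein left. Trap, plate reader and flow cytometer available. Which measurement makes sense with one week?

Use the trap to measure the fraction of beads that move across a dilution series. It's the measurement that counts working motors, since GFP also reports dead ones.

Hold the bead concentration fixed and find the range with tenfold motor dilutions, then choose five giving roughly 10 to 80% movers. Test 30 to 40 beads each on actin in 2 mM MgATP, with a fixed rule such as three 20-second tries, and include motor-free beads. Fit the moving fraction to 1 − exp(−kc), where c is motor concentration. Then kc is the mean number of active, accessible motors per bead, so 30% moving corresponds to about 0.36. Allow one day for ranging and three for two independent series. A few micrograms should cover it, in single-use aliquots.

This assumes a processive dimer. For a monomer, score binding events instead and report binding-competent motors.

If your working beads all move, extrapolate from the fit and say so, using the cytometer to check that GFP signal scales with input. It probably won't detect just a few GFPs per bead. On densely coated beads, only a small fraction of the motors can reach actin at once.

Should the trap fail you, measure GFP depletion from the coating supernatant in the plate reader, divide by bead count, and report that as an upper bound.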